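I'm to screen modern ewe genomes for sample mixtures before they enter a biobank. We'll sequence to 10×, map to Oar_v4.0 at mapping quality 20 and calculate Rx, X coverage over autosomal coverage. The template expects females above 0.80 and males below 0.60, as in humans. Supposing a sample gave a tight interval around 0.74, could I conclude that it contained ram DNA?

My definition of normal would come from a different population. Such standards build in their source's typical values, making ordinary newcomers look aberrant. Pure-lipid phase diagrams similarly predict gel where protein-loaded membrane patches stay fluid, probably because the protein disorders nearby lipids.

Here the human expectation is too high, and I'd discard clean samples. On this assembly ewes average about 0.74 and rams 0.42, even at good coverage, possibly because the reference is incomplete.

So that result alone wouldn't indicate mixing. I'll plot the batch with known rams and set cutoffs between the clusters, starting with a lower confidence bound above 0.65 for XX and an upper bound below 0.50 for XY. I'll investigate mixtures in samples lying outside both clusters.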